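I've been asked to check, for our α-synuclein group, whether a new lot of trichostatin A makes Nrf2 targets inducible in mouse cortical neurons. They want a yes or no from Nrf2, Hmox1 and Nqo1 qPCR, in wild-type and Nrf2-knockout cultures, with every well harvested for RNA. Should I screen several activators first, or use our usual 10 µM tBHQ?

This stimulus stresses the cells it acts on, which misleads whenever the side effect opposes the response being scored. That may be why tBHQ fails to lower α-synuclein in de-repressed neurons: its oxidative stress could counter Nrf2's benefit. For a protein-burden question, I'd compare Jun at matched activation and expect to choose CDDO-TFEA.

My question, though, stops at transcription. The neurons may well be stressed, but tBHQ can still induce Nrf2 targets after de-repression, and the knockouts will show whether induction depends on Nrf2. Nothing that happens to α-synuclein enters the answer.

I'll use the usual tBHQ after 8 hours of 1 µM trichostatin A, and pass the lot if Nrf2 mRNA rises and the targets show Nrf2-dependent induction.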